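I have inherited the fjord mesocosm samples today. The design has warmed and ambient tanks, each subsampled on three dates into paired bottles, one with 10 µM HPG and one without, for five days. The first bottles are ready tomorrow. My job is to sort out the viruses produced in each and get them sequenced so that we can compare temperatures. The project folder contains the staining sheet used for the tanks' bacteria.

I need to think about detection before scheduling anything. The sheet allows half an hour for the click reaction, but a virion offers far less protein to label than a cell. If my particles barely clear the noise, a small brightness difference between tanks could look like a large difference in production.

I will therefore default to six hours under argon with the dye at just 0.1 µM. I am tempted to cut it short to protect the DNA, but the long reaction can give brighter particles on a lower background and still permit sequencing. Removing oxygen keeps copper as Cu(I) and should restrain damage. Scarce dye probably sticks less while needing longer to couple.

Tomorrow I will concentrate each bottle on 100 kDa filters and rinse three times with PBS filtered at 0.02 µm. Every solution gets bubbled with argon. Each freshly mixed reaction, about 250 µL, will hold 0.1 µM AF647-picolyl-azide with 0.5 mM CuSO₄, 2.5 mM THPTA, 25 mM aminoguanidine and 25 mm sodium ascorbate, all as final concentrations. The tubes stay shut, almost full and dark at room temperature.

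Afterward I will remove the reagents on 100 kDa filters, stain with SYBR Gold and store at 4 °C, sorting within 12 hours. Each no-HPG partner gets the full six hours and sets my gate on AF647 versus side scatter, exposing any chlorophyll signal too. Sorted particles go through liquid nitrogen, alkaline lysis and multiple displacement amplification.

I cannot assume six hours is best for fjord water. I will split the first pair between that and 30 minutes, judge separation without touching the settings, look for doubly stained particles under the microscope, and compare contig recovery with particle counts and read depth matched. The short version must resolve the population to earn its place. My report should also flag poor coverage of RNA viruses and genomes under 10 kb.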